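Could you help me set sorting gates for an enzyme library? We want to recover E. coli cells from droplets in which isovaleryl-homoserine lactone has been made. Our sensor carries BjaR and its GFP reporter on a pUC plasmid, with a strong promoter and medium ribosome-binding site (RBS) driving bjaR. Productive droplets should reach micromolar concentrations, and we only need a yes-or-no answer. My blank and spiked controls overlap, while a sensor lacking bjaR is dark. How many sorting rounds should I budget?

Fix the overlap before budgeting rounds, because tighter gates will discard true hits along with blanks. Your dark deletion control points to BjaR, which in large excess activates transcription without ligand. Translating about a hundredfold less can cut that leak severalfold while also brightening positives. You will need more inducer for half-maximal response (EC50), but micromolar product should leave ample room.

1. Give bjaR the very weak RBS BBa_B0033. Also build a weaker version with an inefficient start codon. Keep GFP translation strong and unchanged.
2. Titrate both beside your current sensor. Fit corrected fluorescence per optical density to S = b + (a − b)c^h/(EC50^h + c^h), with baseline b, plateau a, concentration c and Hill coefficient h.
3. Pick the largest S/b at the lowest product concentration you want to recover, keeping that concentration ten to twenty times above EC50. Confirm that b exceeds autofluorescence.
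4. Repeat your droplet controls, since gains in bulk culture may not carry over fully.

Then set gates and estimate rounds from the new false-positive and recovery rates.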